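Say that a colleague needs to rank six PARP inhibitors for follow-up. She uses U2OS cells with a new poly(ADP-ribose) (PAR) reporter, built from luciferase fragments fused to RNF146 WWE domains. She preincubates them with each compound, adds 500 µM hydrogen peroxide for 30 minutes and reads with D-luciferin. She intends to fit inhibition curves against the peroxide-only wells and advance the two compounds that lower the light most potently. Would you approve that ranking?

Reset the peroxide dose before fitting any inhibitor curve. With this reporter in U2OS cells, a 30-minute treatment increases luminescence across about 12.5–50 µM, and higher doses suppress it. Her 500 µM challenge is about ten times the top of that range. Every inhibition value depends on the peroxide-only reference, which may show much less induction than the sensor can deliver. I would ask her to repeat the work as follows.

1. Prepare a matched line with the nonbinding R163A mutation in the WWE attached to the N-terminal luciferase fragment.
2. Plate both lines at 5,000–20,000 cells per well in 96-well plates, using DMEM with 10% heat-inactivated fetal bovine serum. Leave them for 24 hours.
3. Expose them for 30 minutes to vehicle or twofold peroxide dilutions covering 3–400 µM. Give separate wells 500 µM methyl methanesulfonate (MMS).
4. Replace the treatment with medium containing 150 µg/mL D-luciferin and read four minutes later. Divide each reading by the same line's vehicle value.
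5. Pick a dose at which the sensor clearly rises and the mutant stays flat. Stay below the peak if the curve turns down, and otherwise use the rising range. Use MMS if it alone works. If neither agent works, inhibit the PAR-degrading enzyme PARG and confirm that both fragments are expressed.
6. Rerun the inhibitor series in both lines with the chosen stimulus.

The mutant matters again in that last step, since a compound can dim the reporter independently of PAR. A similar drop in both lines must not be counted as less PAR. For concentrations that leave the mutant steady, calculate percent inhibition from the sensor readings as 100 × (stimulus alone − stimulus with inhibitor) ÷ (stimulus alone − vehicle). She should fit those values and choose her two compounds from the new curves.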